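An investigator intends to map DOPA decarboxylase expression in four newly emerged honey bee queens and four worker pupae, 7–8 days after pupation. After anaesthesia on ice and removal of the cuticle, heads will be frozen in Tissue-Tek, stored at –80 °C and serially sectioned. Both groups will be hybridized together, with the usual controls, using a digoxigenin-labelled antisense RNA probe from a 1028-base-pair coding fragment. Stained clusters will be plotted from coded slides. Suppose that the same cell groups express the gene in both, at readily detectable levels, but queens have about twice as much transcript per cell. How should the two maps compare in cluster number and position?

Digoxigenin in situ hybridization relies on preserved RNA, probe access and low background. Frozen sections of bee heads meet these needs well, since sectioning exposes the cells in pupae and adults alike. The method locates expressing cells but reports abundance only loosely.

Nonspecific binding or endogenous enzyme activity could create false clusters. To alter the maps, however, background would have to mimic discrete groups of cell bodies through adjacent sections while sparing the control slides. That is unlikely with a long probe washed stringently, and eye pigment or staining of tracheae and residual epidermis is recognizable anatomically.

A twofold difference could also change the count if worker cells lay near the detection threshold. Here they are readily detectable in both groups, so extra transcript should deepen the colour without revealing new groups.

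The two maps should therefore show essentially the same number of clusters in corresponding positions, allowing for small differences in brain shape and section plane. Queen clusters may look darker or develop sooner, but matching maps would not imply equal expression. Measuring the twofold difference would require a quantitative method such as qPCR.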